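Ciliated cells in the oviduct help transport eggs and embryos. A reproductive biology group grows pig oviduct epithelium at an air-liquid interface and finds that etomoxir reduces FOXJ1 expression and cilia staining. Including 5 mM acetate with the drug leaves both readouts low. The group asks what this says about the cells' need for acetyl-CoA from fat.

It says little until acetate has been tested alone. In mouse airway epithelium, that dose can arrest differentiation despite pH correction, conceivably by inhibiting fat oxidation, so successful acetyl-CoA delivery need not produce rescue. Whether oviduct behaves similarly needs checking. Score acetate-only inserts before assaying metabolites, and reduce the concentration if ciliation suffers.

Also block cytosolic acetyl-CoA production at SLC25A1 or ATP citrate lyase, omitting etomoxir. This can lower airway ciliation, though inconsistently across laboratories. If cilia develop normally, verify depletion and try knockdown or BMS-303141 before rejecting a cytosolic shortage.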